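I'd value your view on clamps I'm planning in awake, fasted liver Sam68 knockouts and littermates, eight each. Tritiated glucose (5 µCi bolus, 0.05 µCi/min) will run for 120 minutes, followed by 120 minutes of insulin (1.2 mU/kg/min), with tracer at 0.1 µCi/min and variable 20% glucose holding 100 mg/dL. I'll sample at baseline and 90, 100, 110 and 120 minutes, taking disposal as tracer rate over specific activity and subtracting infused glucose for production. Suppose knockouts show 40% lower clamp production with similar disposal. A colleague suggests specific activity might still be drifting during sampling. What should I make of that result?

I'll follow a labelled glucose molecule through the mouse. It enters a pool of roughly 200 to 250 mg/kg, from which tissues remove perhaps 20 to 30 mg/kg each minute during the clamp, so it stays for only about ten minutes. When insulin starts, its surroundings change: the tracer rate doubles, the liver releases less glucose, and unlabelled glucose arrives from the pump. Specific activity will certainly move then. By the first clamp sample, however, about nine residence times have passed, and that initial disturbance should have died away.

Late pump adjustments could renew the drift, and production is a difference between larger numbers, so I want to size that error. If control production were roughly 10 mg/kg/min, a 40% reduction would be 4 mg/kg/min. The term omitted by the steady-state calculation is approximately pool size multiplied by the fractional change in specific activity per minute. Producing that gap would take a drift of around 1.5 to 2% per minute, or about 50% across the sampling window, in one genotype relative to the other. Even at half that production, I would need about 25%. A mouse sitting near 100 mg/dL on a settled infusion is unlikely to do that, and your four samples would show it plainly.

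Is the liver still in an informative state by then? At this low insulin dose, I expect it to be partly suppressed, leaving measurable output and room for the genotypes to differ.

I would take the result as real: knockouts produce less endogenous glucose under insulin, most likely from the liver, with no evident change in disposal. Showing glucose, infusion rate and specific activity from 90 to 120 minutes should answer your colleague, and the knockouts should need correspondingly more infused glucose. I would also report basal production and percentage suppression, which distinguish a lower starting output from greater hepatic insulin sensitivity.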